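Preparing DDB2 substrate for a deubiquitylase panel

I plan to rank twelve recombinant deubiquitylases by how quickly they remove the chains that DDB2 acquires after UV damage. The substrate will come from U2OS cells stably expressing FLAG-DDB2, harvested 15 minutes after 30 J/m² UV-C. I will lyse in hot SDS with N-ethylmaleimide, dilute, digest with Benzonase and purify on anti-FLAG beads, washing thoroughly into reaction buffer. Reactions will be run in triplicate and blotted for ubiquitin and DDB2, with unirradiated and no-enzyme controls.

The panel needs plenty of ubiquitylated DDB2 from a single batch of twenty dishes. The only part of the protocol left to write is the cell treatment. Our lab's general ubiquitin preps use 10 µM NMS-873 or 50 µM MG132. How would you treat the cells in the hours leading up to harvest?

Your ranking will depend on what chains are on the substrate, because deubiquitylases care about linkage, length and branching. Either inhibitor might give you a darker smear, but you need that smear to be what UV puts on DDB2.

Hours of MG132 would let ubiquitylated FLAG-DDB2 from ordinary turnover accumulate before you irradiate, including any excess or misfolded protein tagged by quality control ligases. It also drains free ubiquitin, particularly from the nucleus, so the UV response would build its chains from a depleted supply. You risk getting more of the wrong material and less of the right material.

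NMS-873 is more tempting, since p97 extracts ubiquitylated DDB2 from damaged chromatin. But holding DDB2 there helps only if it acquires chains in the first place, so what would the drug do to the cell before UV? Conjugates that normally pass through p97 would pile up, keeping their ubiquitin out of circulation. NMS-873 could therefore starve the UV response just as MG132 could, leaving plenty of DDB2 on chromatin with little modification.

You can probably get enough substrate without taking that chance. DDB2 is ubiquitylated within minutes, most of its degradation comes later, and your denaturing lysis with Benzonase should recover the bound pool with its chains intact.

Labs do not all see the same effect of these inhibitors, so make one small comparison of vehicle against each drug, with and without UV, reading ubiquitin relative to recovered DDB2. That will show whether pretreatment suppresses the signal in your cells and how much an untreated dish yields. My plan for the twenty dishes is normal medium with neither inhibitor, followed by irradiation and lysis at 15 minutes.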